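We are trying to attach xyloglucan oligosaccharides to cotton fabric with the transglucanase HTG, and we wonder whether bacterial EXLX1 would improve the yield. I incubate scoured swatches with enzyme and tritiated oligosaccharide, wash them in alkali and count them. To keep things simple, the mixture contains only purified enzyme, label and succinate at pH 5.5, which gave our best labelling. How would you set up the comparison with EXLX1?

Your buffer was tuned for HTG alone, and pH 5.5 is just where the expansin EXLX1 gives almost no boost. You could reject a useful additive by staying there. On cellulose the boost tends to peak at pH 4.5, with a smaller benefit at 6 and 6.8. That may not carry over to your fabric, so measure it.

Prepare triplicate swatches with and without EXLX1 at each of those four values, checking the pH after all components are mixed. Deduct the counts from swatches given inactive HTG, then take the ratio of treated to untreated. Test the expansin wherever that ratio is consistently highest and the counts are comfortably above the blank. For production, compare absolute incorporation too, since the largest ratio need not give the largest yield.

Your mixture also lacks a carrier protein. HTG appears to become immobilised on bare cellulose, so any second protein might raise labelling. Include bovine serum albumin at 0.33 mg/ml throughout, and repeat the best condition with much more. A real expansin effect will still be there.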